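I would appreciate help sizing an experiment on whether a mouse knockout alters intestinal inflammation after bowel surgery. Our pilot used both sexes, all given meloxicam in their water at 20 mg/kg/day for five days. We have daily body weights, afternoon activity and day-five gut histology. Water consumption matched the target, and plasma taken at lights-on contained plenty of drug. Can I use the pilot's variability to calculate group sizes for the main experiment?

Hold off on the calculation, because your analgesic can cause the outcome you are measuring. Five days of meloxicam at this dose can inflame the stomach and intestine and cause serious illness, including peritonitis, particularly in females. Your variance may mix surgical inflammation with drug injury.

1. Stop using this regimen, and have your veterinarian assess any mice still receiving it and arrange replacement pain relief.

2. Estimate daytime exposure. Mice drink mainly in darkness, so lights-on samples catch high levels, while consumption shows only daily totals. Without intake, the fraction remaining is 0.5^(hours ÷ half-life). Meloxicam's half-life of about 2.3 hours leaves 16% after six hours and 3% after twelve. Your afternoon activity was probably recorded below the estimated therapeutic range of 390–911 ng/mL.

3. Choose another drug or route together. Carprofen has better support in water, but it is also an NSAID, so check its gut effects and its efficacy for bowel surgery. Cover the operation and early recovery separately. Subcutaneous meloxicam at 5 mg/kg covers only about six hours, so dosing every 12–24 hours leaves gaps, and frequent repetition risks toxicity.

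4. Validate the replacement in both sexes. Draw plasma at the end of the night and the end of the day, early and late in treatment. Examine several areas of stomach and small intestine, since lesions are patchy and occur even in mice that look well.

5. Include treated, unoperated mice of each genotype. Meloxicam treatment may itself reduce running, weaken grip and raise temperature, and its replacement needs the same scrutiny. Normal nesting and grimace scores cannot establish safety.

6. Calculate group sizes from a pilot on the new regimen.

The evidence on meloxicam is limited to one strain and oral dose without surgery, and the therapeutic range comes from dogs and cats. Daytime pain is therefore unproven, so assess it directly in your new pilot.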